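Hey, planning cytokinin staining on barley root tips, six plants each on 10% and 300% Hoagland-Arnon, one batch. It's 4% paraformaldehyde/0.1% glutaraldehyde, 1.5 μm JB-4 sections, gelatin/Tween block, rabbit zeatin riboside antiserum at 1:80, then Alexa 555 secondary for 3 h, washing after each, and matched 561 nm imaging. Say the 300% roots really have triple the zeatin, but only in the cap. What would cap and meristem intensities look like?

Aldehyde fixation anchors free cytokinin bases to protein, and zeatin riboside antisera generally recognise zeatin, so the extra hormone should be visible. Could autofluorescence or sticky antibody mislead you? With only 0.1% glutaraldehyde, thin blocked sections and 561 nm excitation, background should be modest, and both groups share it in one batch. To fake your pattern, it would have to rise with nutrient supply in the cap alone, which is unlikely. It will mainly compress the ratio.

Expect clearly brighter caps in the 300% roots, probably by somewhat less than threefold in raw intensity, with meristems about equally bright in both groups.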